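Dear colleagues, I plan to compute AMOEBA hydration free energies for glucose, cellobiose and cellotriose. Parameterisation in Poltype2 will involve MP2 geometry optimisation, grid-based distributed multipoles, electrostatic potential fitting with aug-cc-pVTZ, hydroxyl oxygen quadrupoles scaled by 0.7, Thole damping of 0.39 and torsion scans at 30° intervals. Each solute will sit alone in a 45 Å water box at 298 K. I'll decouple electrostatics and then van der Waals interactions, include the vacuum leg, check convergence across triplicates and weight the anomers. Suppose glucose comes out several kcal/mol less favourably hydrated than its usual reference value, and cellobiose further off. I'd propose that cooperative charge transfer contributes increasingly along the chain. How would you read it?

The quantity being interpreted is a gap between a calculation and a reference, so I would expect it to collect errors from both. Nothing in it specifically registers charge transfer. AMOEBA omits that term explicitly, but its fitted parameters absorb some of the effect.

The thermodynamic cycle looks sound. A 45 Å box is ample for these neutral solutes, a lone molecule cannot aggregate, and the vacuum leg accounts for intramolecular contributions. Anomer weighting should matter by only tenths of a kcal/mol. Trapped hydroxyl conformations in vacuum could matter more, though the convergence checks offer some protection.

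The reference troubles me more. Hydration free energies normally come from partitioning between vapour and water, and these sugars are practically involatile at 298 K. Their quoted values generally depend on extrapolated thermodynamic cycles or estimation schemes. A group-additive estimate that neglects internal hydrogen bonding in the gas phase could be too favourable, increasingly so for larger sugars.

The quadrupole scaling could produce the same pattern. It is an empirical adjustment that changes hydrogen bonding at every hydroxyl and may transfer poorly to crowded polyols. Glucose, cellobiose and cellotriose have five, eight and eleven hydroxyls. An illustrative error of 0.6 kcal/mol each would give gaps of roughly 3, 5 and 7 kcal/mol without any cooperativity. A growing discrepancy is therefore what I would expect from an ordinary repeated error, and two compounds cannot establish more than additive growth.

I would run the calculations but withhold the charge-transfer proposal, with two checks. First, trace each reference to its origin and uncertainty, treating estimated values as other models. Second, repeat glucose with unscaled quadrupoles and refitted torsions, comparing both settings on a small diol with measured volatility. I'm fairly confident that reference or parameter error is the likelier explanation, though I can't yet say which dominates.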